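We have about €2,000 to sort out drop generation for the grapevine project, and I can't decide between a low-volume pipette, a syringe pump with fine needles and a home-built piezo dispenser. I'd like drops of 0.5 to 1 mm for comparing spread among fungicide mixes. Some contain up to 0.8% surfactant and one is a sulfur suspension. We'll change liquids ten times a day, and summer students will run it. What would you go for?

I'd buy the pipette and standardise on 0.5 µl drops, which are almost exactly 1 mm across. With ten liquid changes a day, disposable tips avoid surfactant carryover, make a sulfur blockage trivial and are easy for students to use. The compromise is size, because a 0.5 mm drop is only 65 nl, too small to pipette reliably.

Allow roughly €400 for a good 0.1 to 2 or 2.5 µl model, and spend the rest on low-retention tips, a stand and cameras for top and side views. Drops this small won't fall under their own weight, so form each on the tip and touch it gently to the leaf without scraping the wax. Keep the sulfur stirred and dispense immediately after drawing it up. Photograph at fixed times, say 10 and 60 seconds, under a clear humid cover to slow evaporation. Put every mix on each leaf, on the same side and away from veins, using at least five leaves.

Before the students start, try ten drops each of water, the sulfur and the 0.8% surfactant mix on Parafilm, estimating volumes from side photographs. Scatter of around 5 to 10% is workable. The likeliest trouble is surfactant solution creeping up the tip or staying inside it. If that happens, move to 1 µl for all mixes, ideally with a positive-displacement pipette. Pipetted surfactant drops can also trap air, which enlarges them without adding liquid, so reject any with bubbles and compare mixes by wetted area at equal liquid volume.

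The syringe pump is better if you must go below 1 mm. Use a 10 µl glass syringe and a blunt needle of about 30 gauge, again touching the drops off. Expect thorough rinsing at every change, and sulfur settling in the barrel or blocking the needle.

I'd only build the piezo if you need small drops in flight to study bounce or retention. It would need retuning for different liquids and is prone to nozzle wetting and clogging, which could use up much of your summer.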